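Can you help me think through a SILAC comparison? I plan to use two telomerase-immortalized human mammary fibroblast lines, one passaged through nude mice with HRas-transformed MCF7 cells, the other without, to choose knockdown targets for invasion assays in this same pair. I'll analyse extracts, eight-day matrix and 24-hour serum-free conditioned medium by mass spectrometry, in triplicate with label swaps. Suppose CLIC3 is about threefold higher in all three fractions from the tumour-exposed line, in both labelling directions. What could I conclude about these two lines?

A threefold difference that survives label swaps is hard to explain by incomplete labelling or unlabelled contaminants, since those follow the label instead of the cell line.

You might wonder whether the CLIC3 outside the cells reflects leakage during serum starvation or cell remnants in the matrix, given that it is largely an intracellular protein. That could contribute to those fractions, but it wouldn't explain the increase in the extracts. Similar ratios in all three fit most simply with one line containing more CLIC3 and releasing proportionally more. They don't establish a release route or more efficient secretion, but you need neither to choose a target.

Immortalization and mouse passage could also have selected cells unlike the fibroblasts in patients' tumours. That would matter if you were making a claim about patients, or saying that tumour exposure directly induced CLIC3. However, you are choosing targets for assays in this same pair, so the difference only has to be real and persist in these lines, however it arose. Its presence in both extracts and matrix laid down over eight days argues against a passing fluctuation.

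You can conclude that the tumour-exposed line has about threefold more CLIC3 than its partner in its cells, matrix preparation and conditioned medium under your culture conditions. That makes CLIC3 a well-supported knockdown candidate, and the invasion assays will test whether the difference matters functionally.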